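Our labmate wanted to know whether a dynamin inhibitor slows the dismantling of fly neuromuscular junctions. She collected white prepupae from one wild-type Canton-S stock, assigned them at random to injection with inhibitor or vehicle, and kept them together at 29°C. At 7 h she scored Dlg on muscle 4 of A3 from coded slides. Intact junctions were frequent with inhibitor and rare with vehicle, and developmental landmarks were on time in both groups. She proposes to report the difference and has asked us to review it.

An arrest frequency reflects the animal's genotype as well as its treatment, so a control has to match everything except the intended block. This becomes a problem when dynamin is blocked with GAL4-driven shibire and the only controls are UAS siblings. A repo-GAL4 stock can by itself hold back half or more of junctions, although it is uncertain how many stocks do so. Such experiments need a driver-only cross from the outset.

Her animals all came from a single wild-type stock. There is no driver chromosome present in one group and missing from the other, and so there is no additional cross to make. The vehicle group already covers genotype, injection, solvent and warmth, and its low arrest leaves ample room to see an effect.

She should proceed as proposed, subtracting the vehicle proportion from the inhibitor proportion and giving a confidence interval that treats the pupa as the independent unit. The result supports an effect of the compound on postsynaptic dismantling. Because injection exposes the whole animal, it does not identify the responsible cell type.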